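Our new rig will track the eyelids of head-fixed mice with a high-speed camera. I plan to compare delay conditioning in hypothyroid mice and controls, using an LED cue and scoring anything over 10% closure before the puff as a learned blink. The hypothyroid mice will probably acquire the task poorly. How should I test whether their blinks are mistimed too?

Your latencies come from whichever movements cross 10%, and anecdotally these include random twitches, which might make weak learners look mistimed. That needs checking on video. Plot amplitude against latency by group, then fit latency with and without trial amplitude as a covariate. Since adjusting could also mask a real deficit, run the identical detector on stimulus-free footage not preselected for stillness, and compare with cued detection rates. If the fits agree or false detections are rare, keep the unadjusted result. If hypothyroid mice have proportionally more and adjustment shrinks the gap, report both, adjusted first.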